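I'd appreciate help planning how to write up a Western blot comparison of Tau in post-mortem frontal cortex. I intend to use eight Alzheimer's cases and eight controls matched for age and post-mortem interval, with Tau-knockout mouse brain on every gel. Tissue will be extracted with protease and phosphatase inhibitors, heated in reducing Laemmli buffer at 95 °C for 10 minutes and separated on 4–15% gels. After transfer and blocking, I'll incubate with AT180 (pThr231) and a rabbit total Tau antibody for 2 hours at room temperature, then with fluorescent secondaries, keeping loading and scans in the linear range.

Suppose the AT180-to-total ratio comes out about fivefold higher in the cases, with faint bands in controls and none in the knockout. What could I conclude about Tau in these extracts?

If the fivefold difference proved misleading despite clean controls, the likeliest origin would lie before extraction. Phosphatases keep working after death, and soluble normal Tau loses phosphate faster than aggregated Tau. Matching post-mortem intervals does not cancel that difference, and inhibitors act only once added. This could substantially enlarge the contrast relative to living brain, but it would not make the measurement of the extracts wrong.

A second possibility lies in the denominator. The knockout shows that the antibodies need Tau to give a signal, but not that the total Tau antibody detects every form equally. Phosphorylation, truncation or competition with AT180 could reduce its binding. To create the entire result, however, it would have to miss about four-fifths of the Tau selectively in the cases. That is unlikely for a phosphorylation-independent antibody binding away from Thr231, and competition would itself require more AT180 binding in those samples.

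Finally, aggregated Tau might be discarded in a pellet or remain near the wells. This could be a substantial loss, depending on the buffer, but it would mainly remove highly phosphorylated Tau from the cases and so shrink the difference. It cannot readily explain the increase.

The supported conclusion is that Tau in the Alzheimer's extracts carries substantially more of the AT180 pThr231 epitope per unit of total Tau, about fivefold by this assay. The increase is not explained simply by more Tau being present, and the blank knockout supports specificity. The write-up should name the extraction buffer, fraction and total Tau epitope, and state that the same molecular weight range, including any smear, was quantified in both channels. The fold value is approximate because the control bands are faint, and it describes relative phosphorylation in post-mortem extracts, without giving the percentage of molecules phosphorylated or the exact difference during life.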